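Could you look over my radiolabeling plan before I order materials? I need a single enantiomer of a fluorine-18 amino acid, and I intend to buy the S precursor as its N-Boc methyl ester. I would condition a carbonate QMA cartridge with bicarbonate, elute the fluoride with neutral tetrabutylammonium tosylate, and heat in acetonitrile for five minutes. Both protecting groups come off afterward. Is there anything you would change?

Change the order to the N-trityl tert-butyl ester, which appears far better at keeping its configuration. Boc with tert-butyl is a fallback, though some optical purity will probably be lost. Your present choice is likely to racemize almost completely.

Next, replace the bicarbonate treatment with a plain water rinse. Tosylate enters neutral but leaves carrying base from the resin, and bicarbonate raises that basicity. Expect little advantage over hydroxide.

Finally, run a racemic standard, your precursor and your product on chiral HPLC, because these preferences are not established for every scaffold.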